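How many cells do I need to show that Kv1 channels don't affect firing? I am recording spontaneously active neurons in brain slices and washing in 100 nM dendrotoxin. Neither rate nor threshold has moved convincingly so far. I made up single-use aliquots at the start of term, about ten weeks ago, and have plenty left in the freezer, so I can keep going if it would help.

Most people would patch more cells, but if the toxin has weakened, that only gives a more precise underestimate. Dendrotoxin may lose potency within weeks, even in single-use aliquots frozen as directed.

Spend your next session on a known responder instead. Run the same batch through the same lines and look for increased spontaneous inhibitory currents in Purkinje cells. A clear response supports your earlier recordings. A failure cannot tell you when activity was lost, so repeat with fresh toxin and aim to finish within four weeks. That deadline is a precaution with little evidence behind it, and your own positive control outranks it.

Next, check your sensitivity, because threshold may drop by only 1.5 to 4 mV. Depolarization inactivates sodium channels and can mask this, so inject steady current to bring the interspike voltage back to its control value. With fast synaptic transmission blocked, average at least 50 peak-aligned spikes per condition and read threshold at 10 V/s.

Claim a minor role only with verified toxin and confidence intervals that exclude meaningful effects.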